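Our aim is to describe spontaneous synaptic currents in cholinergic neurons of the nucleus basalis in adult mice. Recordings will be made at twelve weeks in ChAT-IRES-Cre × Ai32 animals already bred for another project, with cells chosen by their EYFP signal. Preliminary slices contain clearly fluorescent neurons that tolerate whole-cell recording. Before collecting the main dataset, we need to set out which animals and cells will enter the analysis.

We will retain the cross, subject to validation, because ChAT-Cre crosses generally identify basal forebrain cholinergic cells as reliably as adult viral labeling. Fluorescence alone will not suffice, since it records Cre activity at any age and its specificity varies between laboratories and individual mice.

First, we will immunostain twelve-week-old littermates for ChAT. Specificity will be the number of cells positive for both EYFP and ChAT divided by all EYFP-positive cells in the nucleus basalis. Recording will begin if it reaches 95%.

Second, every animal will be inspected before its currents are analyzed. Those with obvious off-target expression will be excluded, and we will budget for losing about one in twenty. Recorded cells will be filled with biocytin to confirm their identity.

Should validation fail, eight-week-old ChAT-IRES-Cre mice will receive about 30 nl of AAV-hSyn-DIO-mCherry and be recorded four weeks later. The same staining threshold will apply, and injected Cre-negative littermates must be essentially unlabeled.

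Any extension to Vgat-IRES-Cre will use virus from the outset, as that cross can also mark most local cholinergic neurons.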